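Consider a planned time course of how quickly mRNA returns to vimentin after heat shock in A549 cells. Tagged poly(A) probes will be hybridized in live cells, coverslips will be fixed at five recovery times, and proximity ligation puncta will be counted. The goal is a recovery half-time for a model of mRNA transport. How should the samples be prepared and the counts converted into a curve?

Write puncta ≈ k × probe volume × association, where k depends on preparation. Dividing by probe volume leaves k behind. Methanol with acetone gives a larger k than 1% paraformaldehyde with Triton, even in stabilizing buffer, while probe volume and vimentin staining stay similar. Only the puncta expose k. One might suspect better reagent access, but I wouldn't bet on either count being the true one. Ratios cancel k provided it stays constant. So give every sample 10 minutes of methanol and 2 of acetone, and fit puncta per probe volume relative to unheated cells.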